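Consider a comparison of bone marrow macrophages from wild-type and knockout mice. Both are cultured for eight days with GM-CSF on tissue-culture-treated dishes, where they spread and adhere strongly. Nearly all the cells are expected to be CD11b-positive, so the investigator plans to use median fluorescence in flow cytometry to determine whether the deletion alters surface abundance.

Accutase can change the staining being measured. Extending digestion at 37°C partially reduces CD11b signal, and not necessarily equally in both genotypes. Therefore, digest rinsed cultures for only ten minutes at room temperature, regardless of how many cells remain attached. Collect released cells in cold medium with 10% serum, gently scrape the rest into cold PBS, and pool them.

Because supporting data are sparse, confirm that live-cell intensity matches that of parallel cultures scraped after 15 minutes in EDTA on ice. A deficit exceeding replicate variation warrants shorter digestion or EDTA harvesting.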